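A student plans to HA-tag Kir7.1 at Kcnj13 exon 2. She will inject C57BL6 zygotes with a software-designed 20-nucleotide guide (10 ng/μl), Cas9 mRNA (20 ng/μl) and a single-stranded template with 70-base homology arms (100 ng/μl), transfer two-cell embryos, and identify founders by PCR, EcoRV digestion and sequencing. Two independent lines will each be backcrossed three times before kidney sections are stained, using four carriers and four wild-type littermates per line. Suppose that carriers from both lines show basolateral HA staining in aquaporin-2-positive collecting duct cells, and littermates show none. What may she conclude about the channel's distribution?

My first thought is that Cas9 might have cut elsewhere. To mislead her, though, an unintended mutation would have to create or redirect HA staining in both independent lines and stay with the tagged allele through breeding. Three backcrosses leave any given unlinked founder mutation with roughly a one-in-eight chance of persisting in a lineage, and wild-type littermates share that background. A stray template insertion producing the same basolateral pattern twice is even less plausible.

I also wonder whether the tag alters trafficking, since both lines would share that fault. A damaged channel would most likely be retained inside the cell, however, and clean basolateral staining fits Kir7.1's established location in renal epithelium. Staining wild-type kidney with a validated Kir7.1 antibody would confirm it, but nothing here suggests mislocalisation. The negative littermates, meanwhile, exclude nonspecific anti-HA binding.

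I think she may conclude that Kir7.1, tagged at its own locus, is expressed in aquaporin-2-positive collecting duct principal cells and localises basolaterally, most likely reflecting the native channel. The staining does not establish channel activity or exclude lower expression elsewhere.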